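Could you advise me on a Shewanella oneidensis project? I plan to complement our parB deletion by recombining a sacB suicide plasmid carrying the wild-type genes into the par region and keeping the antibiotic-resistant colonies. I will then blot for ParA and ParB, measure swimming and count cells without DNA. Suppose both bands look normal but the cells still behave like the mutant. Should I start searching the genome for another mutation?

Restore the locus first. In Pseudomonas aeruginosa, such an integrant can show normal Par levels with defective motility and segregation, and completing the exchange corrects both. That failure is one unquantified, unexplained observation, so in Shewanella it is only a risk to check.

Select the second crossover on sucrose and confirm a wild-type locus by PCR and sequencing. Because bands cannot prove function, measure swimming and anucleate frequency in wild type, mutant, integrant and revertant, matching medium and growth phase. Search the genome if the verified revertant stays defective.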